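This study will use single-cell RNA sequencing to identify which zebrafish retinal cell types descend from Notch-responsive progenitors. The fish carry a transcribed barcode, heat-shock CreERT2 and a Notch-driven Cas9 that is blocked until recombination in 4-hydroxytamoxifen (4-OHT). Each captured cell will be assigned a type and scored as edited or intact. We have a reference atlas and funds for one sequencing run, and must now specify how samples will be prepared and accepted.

We will induce with seventeen heat pulses, because a few scattered shocks probably leave Cas9 locked in most cells, making responders score as intact.

After 35 minutes at 37°C at 8 hours post-fertilization, embryos will remain in 10 µM 4-OHT. Starting at 24 hours, each will undergo 16 cycles in its own PCR tube (100 µl, refreshed after cycle four), alternating 25 minutes at 37°C with 45 at 28.5°C.

We anticipate severalfold more editing, bigger deletions and unchanged survival. Support is thin, so bulk sequencing and survival counts against once-shocked siblings will precede cell capture.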